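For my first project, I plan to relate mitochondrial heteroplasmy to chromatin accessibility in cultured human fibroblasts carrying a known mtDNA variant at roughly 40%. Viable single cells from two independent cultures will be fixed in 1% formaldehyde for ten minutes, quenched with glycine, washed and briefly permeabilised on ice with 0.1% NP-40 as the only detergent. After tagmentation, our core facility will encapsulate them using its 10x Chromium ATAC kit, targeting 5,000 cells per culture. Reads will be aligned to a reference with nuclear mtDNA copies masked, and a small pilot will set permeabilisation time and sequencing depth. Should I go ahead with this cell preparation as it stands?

I need each droplet to contain one cell's accessible chromatin together with that same cell's mtDNA. A standard ATAC nuclei preparation deliberately discards mitochondria, so my first concern is retention. Here I am fixing whole cells before permeabilising them, and using only mild NP-40, without the Tween-20 and digitonin found in preparations designed to reduce mitochondrial reads. That should keep mtDNA in place while letting Tn5 enter.

Next I consider leakage between cells during pooled tagmentation. Exchanged mtDNA would pull every estimate towards the 40% mean and weaken any association. Crosslinking before detergent exposure limits that exchange, while starting with viable cells and washing them reduces free DNA. Fixation could cost some library complexity, but 1% formaldehyde for ten minutes, followed by quenching, is mild and compatible with tagmentation. Fibroblasts may need a different detergent exposure from blood cells, which is what my pilot will settle.

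Could the heteroplasmy estimates mislead me? Masking nuclear mtDNA copies stops real mitochondrial reads being discarded as ambiguous. Some nuclear reads will then map to the mitochondrial genome, but hundreds to thousands of true copies per cell should swamp them. Sampling noise matters more. At 40% heteroplasmy, 25 independent fragments covering the variant give a standard error of about ten percentage points, and 100 give about five. The pilot will show what coverage I can reach and how much sequencing it takes.

At 5,000 cells per culture, I expect roughly 4% doublets, which routine filtering can largely handle. The two cultures let me see whether an association repeats. I cannot yet know how widely heteroplasmy varies between cells, but that is something the experiment measures, and changing the preparation would not improve it.

The risk of losing or mixing mtDNA looks low, and the pilot already covers the settings that depend on my cells. I will go ahead with the preparation as it stands.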